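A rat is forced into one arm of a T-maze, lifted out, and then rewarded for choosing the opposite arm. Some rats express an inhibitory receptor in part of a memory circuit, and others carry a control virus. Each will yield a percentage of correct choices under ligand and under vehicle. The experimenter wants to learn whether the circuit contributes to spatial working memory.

Most people would wipe a stationary maze and compare scores. But correct choices can come from landmarks, direction, or the arms themselves, whose look and feel survive wiping. If inhibition weakens one source, another can sustain accuracy. Exposing the loss therefore calls for making arm identity unreliable.

So pretrain and test a rotated condition alongside the standard one. Between sample and choice, turn a cross maze unpredictably by 90° or 180°, either way. Re-form the T, start from the same room position, and reward the location opposite the sample. Compare the virus-by-drug effect across conditions.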